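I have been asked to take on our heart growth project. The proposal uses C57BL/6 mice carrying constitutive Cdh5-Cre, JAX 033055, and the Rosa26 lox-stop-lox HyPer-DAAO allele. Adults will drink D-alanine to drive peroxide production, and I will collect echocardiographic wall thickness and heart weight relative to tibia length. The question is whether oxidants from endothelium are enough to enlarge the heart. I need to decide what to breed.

My difficulty is that this driver also turns the allele on in almost every nodose and lumbar dorsal root ganglion (DRG) neuron. Myocytes have no detectable expression, but nodose neurons supply the heart, so I couldn't pin a thicker wall on vessels.

Why would neurons express it? The Cdh5 promoter might fire briefly in fetal ganglia, removing the stop cassette for good. Or this particular Cre transgene might be misexpressed in neurons, even in adults. Neither account is confirmed, and I need a second driver either way.

Tie2-Cre (JAX 008863) gives arterial expression with none detectable in DRG neurons. Whether it spares the nodose is unsettled, so I'll stain that ganglion from untreated adults for the transgene, NeuN and CD31, alongside Cre-negative carriers of the allele. I'll also verify enzyme activity in vessels from each cross.

I expect hypertrophy with Cdh5-Cre alone, which would point to neurons without excluding a vascular contribution. Enlargement in both would support endothelium if Tie2-Cre spares the nodose, though blood cells would remain candidates. I'll order Tie2-Cre and treat both crosses identically.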